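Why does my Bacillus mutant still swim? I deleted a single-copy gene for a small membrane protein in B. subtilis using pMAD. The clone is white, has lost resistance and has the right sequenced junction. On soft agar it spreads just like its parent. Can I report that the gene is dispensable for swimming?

You could be calling a gene dispensable while your strain still carries it. pMAD clones can gain a copy elsewhere, even from a single-copy parent, and junctions and vector markers won't reveal it. Evidence is limited, so check yours.

Run PCR with both primers inside the deleted sequence, avoiding regions shared with paralogs. The parent must amplify, water must not, and your mutant DNA must amplify an unrelated locus. Trust the knockout only if its internal product is absent. If a band appears, restreak, retest fresh DNA and discard the clone if it persists.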